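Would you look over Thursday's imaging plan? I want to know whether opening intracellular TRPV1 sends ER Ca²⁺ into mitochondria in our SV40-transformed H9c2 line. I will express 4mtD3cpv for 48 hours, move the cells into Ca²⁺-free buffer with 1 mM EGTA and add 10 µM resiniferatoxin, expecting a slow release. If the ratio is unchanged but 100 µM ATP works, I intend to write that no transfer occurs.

Prepare mito-R-GECO1 cells too. This leak can raise their signal while 4mtD3cpv shows nothing, so success with ATP would not validate your negative. Transfect 2 µg per well of a six-well plate 48 hours ahead, then image every 5 seconds at room temperature in your buffer, adding the drug mid-recording. Include a time-matched vehicle and a matrix pH control, because the additional signal, though probably a matter of sensitivity, could partly be pH. If it rises above vehicle and pH cannot account for that, report transfer.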